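# Washing out MitoTracker before measuring mitochondrial transfer

When human brain pericytes or endothelial cells are stained with MitoTracker Deep Red and co-cultured with human astrocytes, insufficiently washed donors pass dye passively to the recipients. This mimics mitochondrial transfer, so staining, rinsing and mixing on the same day risks overestimating it. Washout time matters: after a 24-hour washout, passive staining is virtually absent, while donor mitochondria remain visibly labeled.

Allow about 24 hours of washout. The dose and rinses below are one workable way to do this.

1. The day before co-culture, stain attached donors with 100 nM MitoTracker Deep Red FM in complete growth medium for 20 minutes.
2. Wash extensively with PBS, then five times with growth medium.
3. Rest the donors in dye-free growth medium for about 24 hours.
4. Wash with PBS, trypsinize and centrifuge, then wash the pellet twice.
5. Count the donors and mix them with distinguishable recipients, for example at 1:1.
6. Use confocal stacks to locate labeled mitochondria inside recipients, and time-lapse imaging to follow them in transit. Location alone does not prove transfer, because leaked dye could label the recipients' own mitochondria.

The rest may let donors release internal dye that rinsing misses, but this has not been shown. Donors might instead partly dim, leaving weaker leakage that a more sensitive instrument would score as transfer.

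To check, expose recipients to filtered medium conditioned for the full assay duration by donors rested 1 or 24 hours. Compare with unstained-donor medium at your usual settings. If only 1-hour medium stains, keep 24 hours. If 24-hour medium stains, try less dye, longer washout or a genetic label. If neither stains, a short rest may suffice.

Conditioned medium cannot reveal dye passing through cell contacts, so confirm key results with a mitochondrially targeted fluorescent protein.

The minimum washout is not established, nor is whether 24 hours suffices for other MitoTracker dyes, other cell types or flow cytometry. Same-day mixing is reasonable when your check supports a short rest. If you cannot run the check, use 24 hours and support any claim of transfer with time-lapse images of mitochondria passing between cells.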